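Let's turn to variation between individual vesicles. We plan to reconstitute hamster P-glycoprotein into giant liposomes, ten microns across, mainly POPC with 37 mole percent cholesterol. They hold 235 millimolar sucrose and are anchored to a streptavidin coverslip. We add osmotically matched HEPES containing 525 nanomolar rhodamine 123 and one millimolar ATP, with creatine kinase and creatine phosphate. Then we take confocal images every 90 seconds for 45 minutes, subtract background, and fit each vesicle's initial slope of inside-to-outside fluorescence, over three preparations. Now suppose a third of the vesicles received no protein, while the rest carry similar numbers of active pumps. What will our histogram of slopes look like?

Let's imagine we get the wrong fraction of active vesicles despite good-looking controls, and work backwards. Rhodamine 123 crosses bare bilayers, so empty vesicles also brighten, and background subtraction doesn't remove that. If we called every positive slope pumping, we would count them as active.

Could passive entry erase the distinction? Taking a rough permeability of 10⁻⁷ cm/s and a five-micron radius, we get a slope of about 0.04 per minute. That is visible, but cholesterol restrains it and both groups share it. The groups merge only if its scatter rivals the pumping increment. Roughly a hundred dye molecules enter each second at that rate, which thousands of even slow pumps could exceed.

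What an averaged no-ATP control could hide is an occasional damaged vesicle that fills quickly and mimics a strong pumper. With osmotically matched, cholesterol-rich membranes, we expect these to form a small tail.

So we should most likely see two humps: about a third of the vesicles at a low, nonzero passive slope, and two thirds in a broader peak above it. Size differences widen both, so we multiply slopes by radius. The lower peak should sit near the no-ATP distribution, and the gap between peaks measures pumping.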